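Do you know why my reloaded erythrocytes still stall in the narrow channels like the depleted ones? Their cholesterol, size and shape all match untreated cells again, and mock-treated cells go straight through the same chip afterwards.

My best guess is that the cholesterol is back but its organization isn't. Assuming you used methyl-β-cyclodextrin, it abolishes cholesterol-enriched domains at the cell rim, and they can stay missing after content recovers. They may help the cell bend, though that is unproven. Label live untreated, depleted and reloaded cells with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C), wash, and count rim and central domains separately by confocal microscopy. If rim domains are missing, the rescue is incomplete and doesn't rule out a role for cholesterol.

Cyclodextrin can remove phospholipid too, so a cell can look normal yet lack the spare surface needed to enter a narrow channel. Another candidate is a stiffer cell, through calcium entry, ATP loss or oxidation of the membrane skeleton. The last is stickiness, from exposed phosphatidylserine or deposited cholesterol, which could also make reloading look more complete than it is. Your mock cells passing afterwards makes a blocked chip unlikely.

Watch where they stop. Cells that wedge at the entrance or only in the tightest channels suggest a mechanical problem, whereas cells that also cling in wide sections suggest adhesion. Then raise the pressure, since stiff cells tend to creep through while those short of area stay stuck. Osmotic gradient ektacytometry separates area loss, dehydration and stiffness best, but an osmotic fragility curve and MCHC are a good start. Earlier lysis at normal volume points to lost area, and raised MCHC to dehydration.

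Lost area has to be prevented, because erythrocytes cannot make new membrane. Try a lower cyclodextrin dose for 20 to 30 minutes at 37 °C, reload immediately and image again, since even doses below 1 mM can abolish the domains. Hold the haematocrit constant, say at 10%, because the dose per cell matters. For stiffness, treat in calcium-free buffer with 5 to 10 mM glucose and allow two hours of recovery. For adhesion, check annexin V binding, filter the complex just before use, and wash the cells and block the chip with 1% BSA.

In the same run, include cells given a mixture of empty and loaded cyclodextrin, titrated to leave cholesterol unchanged. If these stall too, cyclodextrin exposure is responsible, and the original defect cannot be attributed to cholesterol content alone. In that case, I would switch to slower depletion with phosphatidylcholine liposomes.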